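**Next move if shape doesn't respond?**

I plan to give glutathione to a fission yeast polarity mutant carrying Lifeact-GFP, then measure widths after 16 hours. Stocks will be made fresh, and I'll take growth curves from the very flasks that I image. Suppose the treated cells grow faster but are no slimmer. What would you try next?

**Best answer**

The usual suspect is a dead supplement, but faster growth in those flasks would show that it's active.

Notice instead that even your control has something bound to its cytoskeleton. Assay ingredients can disturb their own readout. The unlabelled metal used to chase isotope out of bacteria can, at high doses, slow its release, possibly through overload. Your ingredient is Lifeact, which can partly normalise mutant shape and so might leave little rescue to see.

That evidence is slim, so compare calcofluor-stained septum widths in mutant and wild type, with and without reporter and glutathione. If Lifeact moves the baseline or response, believe the untagged cells. If they're unresponsive too, delete a glutathione-degrading dipeptidase and test growth over twofold dilutions. A rising dose requirement suggests nutrition, while stronger rescue suggests intact glutathione. Reimage at an effective dose beside untreated double mutants.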